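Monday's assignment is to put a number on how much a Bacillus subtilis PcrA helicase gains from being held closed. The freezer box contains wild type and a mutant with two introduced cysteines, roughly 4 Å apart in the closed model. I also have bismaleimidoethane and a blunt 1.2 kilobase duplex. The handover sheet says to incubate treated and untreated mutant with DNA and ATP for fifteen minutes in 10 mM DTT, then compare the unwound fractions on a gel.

That spacing bothers me. The cysteines could oxidize to a disulfide and hold the enzyme closed on their own, and I cannot count on 10 mM DTT to separate them. If half my control is locked as effectively as the treated enzyme, I will see a twofold gain at best. Getting an unlocked control is most of this job.

First, I should plan for the untreated mutant to be fast. At an assumed 40 base pairs per second, my duplex takes 30 seconds after loading, so fifteen minutes could hide everything. I will try 10–500 nM enzyme and take several points inside a minute. This long, blunt substrate may need single-stranded DNA binding protein.

Next I need a reference that DTT cannot unlock. I will reduce some mutant thoroughly, remove the reductant, and add the bismaleimide straight away while the thiols are free.

Then I will run that reference, untreated mutant and wild type through 0, 10, 25, 50, 100 and 150 mM fresh DTT. If only the untreated mutant fades, a disulfide is likely. If everything fades, I am probably inhibiting the assay. It could take more than about 50 mM, but that guide is indirect and comes from one helicase in amplification reactions, which normally run hot. I need my own threshold.

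My first guess for pretreatment is 100 mM at pH 8 for 30–60 minutes at room temperature. I will settle on the least DTT and time that bring untreated activity, divided by crosslinked activity, to a low plateau. That concentration stays in both reactions, since diluting or desalting could let the bond return.

If unwinding cannot tolerate it, I will use a single-cysteine version in the same background, or cap the reduced mutant after checking on that version that capping is harmless.

Before quoting a ratio, I will acid-quench the final assay mixture, alkylate in denaturant, and check by mass spectrometry that my control really is reduced.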